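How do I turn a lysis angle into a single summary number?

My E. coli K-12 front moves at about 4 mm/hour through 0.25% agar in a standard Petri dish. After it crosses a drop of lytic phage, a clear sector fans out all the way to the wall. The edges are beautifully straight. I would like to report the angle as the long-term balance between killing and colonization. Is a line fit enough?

Your front hits the wall after only a few centimeters, which is too soon to show its lasting behavior. Attractant remains in the sector because its consumers have died. The resulting sideways gradient gradually pulls the surviving flanks together, and they can meet in a lagging cusp that carries a narrow infection onward. Allow something like 15 cm for this, although the distance needs checking for your pair.

First passage cells from the leading edge until their speed settles, since faster mutants distort the outline. Then start them near one corner of a 24-cm plate, with phage about 2 cm ahead and mineral oil on top to prevent drying. Record for roughly 48 hours. Subtract each image from the next to distinguish the advancing edge from lysis behind it.

Plot the gap at that edge against time. The number to report is its plateau width, provided infection and front then move equally fast. Try several phage doses, as stable transport is not guaranteed. Your present angle describes only the early encounter.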